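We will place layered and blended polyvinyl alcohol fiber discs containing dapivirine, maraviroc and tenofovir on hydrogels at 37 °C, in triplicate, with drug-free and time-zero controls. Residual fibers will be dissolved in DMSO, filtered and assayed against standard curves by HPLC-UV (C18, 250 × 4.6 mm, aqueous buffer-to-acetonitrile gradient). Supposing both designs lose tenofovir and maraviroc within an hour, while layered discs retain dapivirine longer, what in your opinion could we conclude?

Tenofovir is very polar and elutes early on C18, where a DMSO injection can distort or overlap its peak. However, the time-zero discs undergo the same extraction and injection, and drug-free discs reveal the solvent background. A clear starting peak that disappears within an hour therefore indicates real loss from the fibers.

You could conclude that both designs release tenofovir and maraviroc rapidly, while layering slows the release of dapivirine. This fits its poor water solubility, particularly if layering concentrates it in one part of the disc. Because you measure residual drug, the result describes release onto these hydrogels, and comparing the two fast drugs would require sampling within the first hour.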